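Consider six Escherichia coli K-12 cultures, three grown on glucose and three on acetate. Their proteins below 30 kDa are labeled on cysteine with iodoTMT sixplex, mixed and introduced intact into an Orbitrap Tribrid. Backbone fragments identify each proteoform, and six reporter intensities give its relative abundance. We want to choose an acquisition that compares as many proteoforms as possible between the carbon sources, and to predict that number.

A proteoform yields a full comparison only if it is identified, carries a cysteine and releases six detectable reporters. Hence Q = N × f × c, where N counts identifications, f is their cysteine-containing fraction and c is reporter completeness within that fraction.

The sample largely fixes f, at around 0.4 for small bacterial proteoforms. Collision energy governs c. An intact protein gives informative backbone fragments well below the energy needed for efficient reporter release. Stepped HCD at 30/40/50% therefore favors N while leaving c near 0.25, however accurate the surviving ratios are. Simply raising the energy would destroy useful sequence ions.

It follows that each precursor needs two scans: CID at 25% normalized energy for identity, and HCD at 80% for abundance. N falls by roughly 30%, but c approaches 0.6. The expected gain is 0.7 × 0.6 / 0.25, or about 1.7-fold, with some two fifths of tagged identifications still incomplete.

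These inputs rest on one instrument, so count c in a pilot and recalculate Q.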